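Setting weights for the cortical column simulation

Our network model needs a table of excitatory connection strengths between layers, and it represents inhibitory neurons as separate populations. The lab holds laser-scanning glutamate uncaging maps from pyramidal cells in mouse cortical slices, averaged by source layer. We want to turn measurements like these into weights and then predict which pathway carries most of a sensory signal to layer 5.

These maps arise when a flash makes presynaptic neurons spike and their EPSCs reach the patched cell. The same flash recruits faster parvalbumin (PV) interneurons, which apparently veto some of those spikes. Weights from ordinary maps therefore already contain inhibition, and the model would apply it twice. The loss differs between layers, so rescaling cannot repair it. Collect new maps as follows.

1. Inject PV-Cre mice with Cre-dependent eNpHR3.0 virus 2–4 weeks ahead. Verify coverage of the grid, because expression reaches only 0.5–1 mm.
2. Prepare room-temperature ACSF with 100 µM MNI-glutamate, 50 µM D-AP5, 2 mM calcium and 2 mM magnesium. Omit GABA-A blockers, which trigger epileptiform events. GABA-B blockers would not remove the fast inhibition.
3. Patch with cesium gluconate near −60 mV. This minimizes inhibitory currents in the recording but rescues no presynaptic spikes.
4. Try 50 mW, 355 nm pulses of 0.3–0.8 ms on a 100 µm grid. Flash pseudorandomly every 5 seconds to let sites recover.
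5. Silence PV cells with full-field 593 nm light from −7 to +60 ms around each flash, using a dichroic that reflects yellow and transmits UV. This is the decisive step, so confirm cell-attached that labeled cells lose their evoked spikes.
6. Acquire silenced and control maps from each neuron to measure the bias directly.
7. Total the EPSC amplitudes starting at 3–25 ms, which excludes direct responses. Deduct spontaneous rate × mean amplitude × 0.022 s.
8. Verify near −5 mV that IPSCs starting at 2–10 ms fall while later ones mostly persist. Check that EPSC rates recover within about 10 ms, since polysynaptic events would inflate the weights.
9. Derive weights from silenced maps. When dividing by presynaptic spike counts, use counts taken under yellow light so that the conditions match.
10. Report each layer's silenced-to-control ratio, because the supporting evidence is sparse. Treat the weights as lower bounds, since some inhibition remains and slicing cuts axons.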